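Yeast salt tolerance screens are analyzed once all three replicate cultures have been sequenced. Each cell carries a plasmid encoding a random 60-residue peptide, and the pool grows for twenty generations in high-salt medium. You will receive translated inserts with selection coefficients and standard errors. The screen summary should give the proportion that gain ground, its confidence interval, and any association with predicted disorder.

Distinct inserts can be slightly mutated descendants of one clone. Such relatives survive read filters and recur across cultures, so treating them as independent can distort the proportion and overstate its precision.

1. Calculate all pairwise mismatch counts, flanks included, or edit distances for unequal lengths. Plot them. Unrelated inserts differ at roughly 56 positions, so relatives stand out.

2. Cluster by single linkage, choosing a cutoff from a range where membership stays constant. If none exists, examine alignments and report several cutoffs, since the choice then matters.

3. List family sizes and hits, because redundancy must be measured for each library.

4. Keep each family's member with the smallest standard error, which avoids selecting for high fitness. Calculate the proportion and interval from significantly rising representatives out of all families. Give the sequence total too.

5. Model disorder with family as a random effect, then check with representatives only, so that no lineage drives the association.

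6. Label the result as detectable families beating the pool mean, because clustering cannot recover clones lost earlier.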